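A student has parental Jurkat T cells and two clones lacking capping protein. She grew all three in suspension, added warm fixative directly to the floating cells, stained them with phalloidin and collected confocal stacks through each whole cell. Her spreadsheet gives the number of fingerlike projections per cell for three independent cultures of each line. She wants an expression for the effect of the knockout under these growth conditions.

The usual estimate is the knockout mean minus the parental mean, and its weakness is that the answer can depend on what the cells are attached to. To see why, write the expected counts in condition s as

P(s) = B(s)

K(s) = B(s) + E − M(s).

Here B is the baseline, E is the knockout effect without strong adhesion, and M is the part that adhesion suppresses. Subtraction gives

K(s) − P(s) = E − M(s).

The baseline cancels, but M remains. For fibroblasts spread on fibronectin, M can erase the entire increase, which is why they also need testing on glass or poly-L-lysine.

These T cells were grown and fixed while floating. They had no substrate to spread on, so M is zero and ordinary subtraction estimates E.

For each clone, the student should therefore calculate d = knockout mean − parental mean within each replicate. She can report the average d, with standard error SD(d)/√3, as the change in projections per cell in suspension.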